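Deleting the yeast gene DNM1 is meant to test whether splitting mitochondria helps mother cells retain protein aggregates. Unfortunately, the unsplit mitochondria merge into networks that retain aggregates by themselves. A fair test also removes the fusion gene, so that no networks form.

Timing protein departure from the Golgi is meant to test sorting factors such as AP-1. Yet without AP-1, cargo escapes on schedule in apparently unsorted tubules, until a drug against microtubules shuts that exit. Both experiments measure a result that can be reached in two ways.

The following case comes from haematology.

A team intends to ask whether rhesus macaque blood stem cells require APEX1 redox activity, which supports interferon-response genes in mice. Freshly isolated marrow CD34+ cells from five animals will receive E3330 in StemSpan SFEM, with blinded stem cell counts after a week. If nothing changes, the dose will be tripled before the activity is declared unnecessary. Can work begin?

Redox activity stands where DNM1 and AP-1 stood, and the alternative to networks or tubules may be cytokine signalling. In mouse cultures, albumin-containing SFEM drives differentiation and inflammatory secretion, probably compensating for the inhibitor. Should macaque cells behave similarly, the team would report a species difference that does not exist.

The design is incomplete. SFEM can obscure interferon-linked dependencies, and tripling the dose is no safeguard. Since no specific bypass is established, add a low-inflammation polyvinyl alcohol (PVA) arm, starting at 0.1% PVA. Confirm that it supports macaque cells and lowers their cytokine output. Titrate E3330 there, compare each animal's absolute counts with vehicle in both media, and withhold the word "unnecessary" until the PVA result is in.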